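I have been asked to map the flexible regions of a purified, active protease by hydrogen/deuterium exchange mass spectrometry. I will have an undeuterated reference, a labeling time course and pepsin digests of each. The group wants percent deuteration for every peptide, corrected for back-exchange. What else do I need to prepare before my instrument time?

Most people would make one fully deuterated control by leaving the protein in deuterated denaturant. With an active protease, that could cost me peptides, and each one lost would have no value for its correction. Human prolyl oligopeptidase loses certain peptides in 6 M guanidine near neutral pH, and they contain proline and alanine, the residues it cuts after. The loss has been reported only in passing, with no size given. Self-cleavage would fit, but aggregation or changed pepsin digestion could also be responsible. Whether other proteases behave this way isn't established, so I need to check mine.

First, I will set up two tubes, one with an active-site inhibitor and one with the same amount of its solvent. I will try adding the inhibitor ahead of the denaturant. Neither the dose needed in guanidine nor the amount it rescues is established, so peptide recovery will be my guide.

Second, I will incubate both with reductant at my samples' deuterium fraction. Workable conditions are 6 M deuterated guanidine in pD 7.4 buffer for 3 hours at 25 °C.

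Third, I will quench and analyze them like the samples, for example at pD 2.5 with final concentrations of 2 M guanidine and 20 mM DTT.

Fourth, I will check each tube against the undeuterated reference and note whether anything missing contains my enzyme's target residues.

I can't economize by making only the inhibited tube. When prolyl oligopeptidase is labeled with a covalent inhibitor bound, its catalytic serine peptide goes undetected, and a denatured control might have the same gap.

If the solvent tube is complete, I will use it. Otherwise, any restored peptides get their masses from the inhibited tube, and the catalytic peptide gets its mass from the solvent tube if it survives there. For peptides absent from both, I will review inhibition and sample preparation and report uncorrected uptake, which still lets us compare states.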